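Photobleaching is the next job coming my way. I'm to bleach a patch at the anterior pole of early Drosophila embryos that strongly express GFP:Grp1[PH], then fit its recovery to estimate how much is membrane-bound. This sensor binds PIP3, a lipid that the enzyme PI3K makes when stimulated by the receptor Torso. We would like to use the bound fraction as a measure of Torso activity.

Ordinarily I'd assign all polar binding to Torso, but this strongly expressed sensor accumulates at early fly embryo poles even without maternal Torso. If that pool also registers as bound, my estimate will be inflated.

I'll first compare wild-type and torso mutant mothers' embryos side-on before cycle 9, imaging and bleaching identically. If mutant enrichment persists, I'll add a membrane marker and reduce PI3K. Losing sensor relative to marker would suggest real PIP3, and equal marker enrichment would mean normalizing to it. I'll call binding Torso-dependent only where the genotypes differ.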